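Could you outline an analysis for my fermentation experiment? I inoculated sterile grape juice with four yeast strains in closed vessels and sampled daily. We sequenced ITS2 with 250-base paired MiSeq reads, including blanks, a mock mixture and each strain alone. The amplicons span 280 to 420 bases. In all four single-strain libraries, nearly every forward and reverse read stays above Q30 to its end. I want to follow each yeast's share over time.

ITS2 profiles can be distorted when a taxon's reads collapse in quality midway and then fail filtering or merging. That situation calls for sliding-window trimming before the filter. Your vessels, however, hold only four strains, and each gives good reads from end to end when sequenced alone. There are no bad tails to remove, so the standard DADA2 workflow is appropriate.

1. Remove primers with Cutadapt, including any read-through into the opposite primer. Look over both quality profiles for each fermentation sample as a routine check.
2. Run filterAndTrim with truncLen=0, maxN=0, maxEE=c(2,2), truncQ=2 and minLen=50. Leave fixed-length truncation off because your amplicons differ in length.
3. Run learnErrors separately on the filtered forward and reverse reads, then denoise each direction with dada.
4. Join the mates with mergePairs. Your longest amplicon needs a combined read length of 432 bases, including the default 12-base overlap, and your reads provide that.
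5. Build the sequence table and remove chimeras with removeBimeraDenovo.
6. Match the variants to those in your single-strain libraries. One strain may carry several ITS2 variants, so add those together. Identify unmatched sequences against UNITE and look for them in the blanks.
7. Tabulate the fraction of raw pairs remaining at each stage, and investigate any sample that loses unusually many.
8. Divide each yeast's count by the total yeast count in its sample, then plot these shares by day for each vessel.
9. Confirm that all four strains appear in the mock. If you mixed it by DNA mass, expect only approximate agreement, since genome sizes and ITS copy numbers differ.

Report the curves as shares of ITS2 reads. If you also need to know whether a yeast with a falling share is declining in number, add an absolute measure such as plate counts.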